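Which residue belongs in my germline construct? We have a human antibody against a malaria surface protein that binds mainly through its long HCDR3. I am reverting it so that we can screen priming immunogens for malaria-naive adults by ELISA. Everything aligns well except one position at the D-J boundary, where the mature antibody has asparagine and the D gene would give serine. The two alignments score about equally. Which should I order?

Best answer: Possibly neither. Alignment reconstructs one donor's recombination, but your vaccinees make their own junctions, where trimming and nucleotide addition may favor a third residue. Search deep heavy-chain repertoires from several unexposed people for your reverted D-J junction, preserving the spacing through the end of HCDR3 and leaving that position as a wildcard. Tally all twenty amino acids there, counting each clonotype once per donor. Order the most frequent, even if it weakens binding, because keeping asparagine could flatter a poor immunogen. If counts are sparse or donors disagree, call the choice uncertain.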